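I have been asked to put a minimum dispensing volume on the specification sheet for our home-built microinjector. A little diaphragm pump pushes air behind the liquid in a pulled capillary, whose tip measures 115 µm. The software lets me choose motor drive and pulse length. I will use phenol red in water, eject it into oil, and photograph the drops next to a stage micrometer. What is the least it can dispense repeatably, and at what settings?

My instinct is to turn the drive down, but that would put the wrong number on the sheet. On this sort of injector, lower pressure needs longer pulses before it ejects stably, and the minimum comes out roughly doubled. The smallest repeatable drops come from full drive lasting 10 ms or less, and I should expect about 25 nL.

The reason is not settled. Perhaps a weak, short push cannot overcome surface tension at the tip, or perhaps the motor starts unevenly on reduced drive. My procedure is the same either way.

First I will make sure the pump's power is timed electronically, then set maximum pressure and 10 ms. I will photograph replicate drops with the micrometer in view and calculate V = πd³/6 for those that are round and intact. A diameter of 363 µm means 25 nL.

Next I will keep pressure fixed and move the duration down and up to find where stability ends. There will be a lower end, since very short pulses are unstable at any pressure. There is slight evidence that long pulses at full drive can be unstable too, so I will check that side.

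Then I will repeat the series at a lower pressure and compare the smallest stable drops and their scatter. The 25 nL figure belongs to one pump design, and our sheet needs our own measurement. I expect a standard deviation around 15% of the volume at both pressures. A tidier calibration line at low pressure would not mean that individual shots agree better.

Finally I will fit volume against duration over the stable range and verify the chosen setting with fresh drops. The sheet will say that a new needle, fluid or pressure requires recalibration.

If full drive gives the smaller stable drop, I will list it with its shortest stable pulse. Otherwise I will list the setting that reaches our dose with less scatter.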